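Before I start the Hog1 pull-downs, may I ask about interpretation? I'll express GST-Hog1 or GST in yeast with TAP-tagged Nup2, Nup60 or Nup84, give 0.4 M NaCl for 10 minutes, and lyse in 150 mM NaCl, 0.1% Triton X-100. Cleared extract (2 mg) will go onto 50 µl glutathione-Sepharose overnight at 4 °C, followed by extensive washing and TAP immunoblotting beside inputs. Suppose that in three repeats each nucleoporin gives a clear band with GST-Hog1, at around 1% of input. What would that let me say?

The first thing I notice is the overnight incubation in fairly mild buffer, with a signal of around 1% of input. Could that much nucleoporin simply stick to Sepharose or GST? Nup2 and Nup60 have long disordered regions, so it is conceivable. But your GST-only samples contain the same tagged proteins and meet the same beads for the same time, with the same washes. Any such sticking would appear there too, and free GST usually expresses at least as well as a fusion, which makes it a demanding control. So the design already answers that question. If those lanes are blank or much weaker, with comparable inputs, the bands depend on Hog1.

Is 1% too little to believe? I don't think so. Kinase contacts are often transient, only some pores may be engaged, and extensive washing removes part of what was bound. A clear band at that level in three repeats is a respectable result.

With that contrast against GST, you could say that Nup2, Nup60 and Nup84 each co-precipitate specifically with Hog1 from extracts of osmotically stressed cells, supporting an association of Hog1 with the nuclear pore complex. I would use the word "associates", because other pore proteins or transport factors could bridge the contact. Saying that stress induces it would take an unstressed comparison. For the association itself, go ahead as planned, and show the input, GST and GST-Hog1 lanes together.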